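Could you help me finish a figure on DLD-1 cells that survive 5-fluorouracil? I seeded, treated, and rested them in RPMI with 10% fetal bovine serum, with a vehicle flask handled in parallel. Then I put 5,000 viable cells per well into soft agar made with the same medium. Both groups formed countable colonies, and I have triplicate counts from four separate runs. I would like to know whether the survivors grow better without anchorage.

Compare the survivors directly with your vehicle cells. Divide each well's colony count by 5,000, average the triplicates, and subtract vehicle from treated efficiency within each run. Plot the four differences with their mean and confidence interval.

I would request another parental control if your cultures had spent days in reduced serum, because that can depress the baseline even when the agar is fully supplemented. Yours had 10% at every stage, so your existing control is sufficient. A reliably positive difference supports better anchorage-independent growth among the survivors.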